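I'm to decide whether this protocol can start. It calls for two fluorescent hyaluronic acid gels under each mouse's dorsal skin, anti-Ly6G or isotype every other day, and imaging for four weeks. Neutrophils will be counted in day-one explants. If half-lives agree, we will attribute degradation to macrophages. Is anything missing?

One early count is standing in for complete removal over a month. Coverage can vary with time and place, and untouched cells go on functioning. I'm reminded of the Myo7a promoter, assumed to work in all cochlear hair cells but nearly silent in basal outer ones, which probably start the gene elsewhere.

Our first day may look excellent, but by day ten even a stronger regimen than ours can leave roughly a sixth of control neutrophil numbers. That's probably enough oxidant, so we'd credit macrophages by default.

Equal half-lives can't justify that, since depletion barely slows these gels while losing the oxidative burst all but halts them. I'll add day-ten counts with intracellular Ly6G, treating any remainder as potentially sufficient. Before we dismiss neutrophils, I want gp91phox-deficient mice with matched controls, plus irradiation and stem cell rescue, sampling gels during the plateau and as breakdown starts.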